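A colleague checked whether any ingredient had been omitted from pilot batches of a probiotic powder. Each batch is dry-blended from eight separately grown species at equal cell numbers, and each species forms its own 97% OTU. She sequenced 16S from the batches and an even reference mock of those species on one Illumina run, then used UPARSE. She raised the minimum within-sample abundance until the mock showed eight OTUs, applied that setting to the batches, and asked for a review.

Her approach is suitable. Tuning a cutoff on an even mock causes trouble when the other samples are natural communities, whose many rare members are discarded along with the errors. These powders are blended in equal proportions from the same species as the mock, with no subsequent growth. Every ingredient that was added should be abundant, so the mock is a fair model of the samples.

She can finish the analysis as planned.

1. Confirm that PhiX and other non-16S reads were removed before clustering and chimera checking, and discard OTUs with only one or two reads in the table.
2. Match the eight retained mock OTUs to the reference sequences. The count is only meaningful if they are the eight intended species.
3. Check that the weakest member lies comfortably above the cutoff. Equal cell numbers do not give exactly equal reads, because extraction, amplification and 16S copy number vary.
4. Look over the sequences excluded from the mock. Those pieced together from different members are chimeras, while those matching unrelated libraries suggest contamination.
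5. Keep the chosen cutoff for every batch and compare the batches at equal depth. They already share primers, platform and processing.
6. Score each ingredient by identity. A few stray reads should not count as presence, since reads can leak from other libraries on the run. If an ingredient falls close to the cutoff, retest that batch and consult its weighing record.

The report should list which of the eight ingredients were found in each batch and state the cutoff used. It should make no claim about trace contaminants, which this analysis was not designed to detect. For the question of whether an ingredient was left out, her calibration stands, and she has no reason to loosen the filter or change software.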